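An effect that fades must be measured while it lasts, and replication cannot bring it back.

A local chemical lesion strips most serotonin from rat orbitofrontal cortex, yet levels can recover in about three months, probably as axons regrow. However many rats are assayed then, the original loss stays hidden.

Stimulated monkey blood cells can make interferon in a short burst. Staining detects only what is held inside after secretion is blocked, so a late block makes responsive cells look silent, however many are counted.

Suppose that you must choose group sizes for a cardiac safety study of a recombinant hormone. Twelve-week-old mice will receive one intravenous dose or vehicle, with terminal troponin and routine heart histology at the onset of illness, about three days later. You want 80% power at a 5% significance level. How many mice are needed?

The calculation assumes that a difference survives until collection, which is what failed above.

| Case | Trigger | Fading signal | Late step |
|---|---|---|---|
| Rat | Lesion | Serotonin deficit | Final assay |
| Monkey | Stimulation | Interferon output | Secretion block |
| Mouse | Dose | Blood troponin | Bleed at illness |

By day three the difference could be near zero, so even a large study might falsely reassure. Troponin can be raised while mice look healthy and normal once they are ill, probably because release declines. The damage can persist, and routine histology may overlook it.

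Settle timing before numbers. Labs conflict on whether troponin normalizes after 36 hours or stays high at 48, so run a pilot at about 24 and 48 hours, adding 6–8 hours if feasible, with matched vehicle controls. Calculate group sizes from the variability and the smallest important difference at the times showing a clear rise.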